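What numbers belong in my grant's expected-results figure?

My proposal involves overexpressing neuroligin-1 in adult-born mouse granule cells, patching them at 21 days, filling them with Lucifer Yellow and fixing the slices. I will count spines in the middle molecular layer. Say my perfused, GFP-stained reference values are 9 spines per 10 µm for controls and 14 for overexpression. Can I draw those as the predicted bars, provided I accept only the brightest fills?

Draw lower bars. Cells of that age, filled and fixed in slices, give a little more than half the density seen after perfusion. Very bright fills can show the shortfall too, so your selection rule does not justify the higher values.

Use 0.56 as a placeholder multiplier. Your bars become about 5.0 and 7.8 spines per 10 µm. The neuroligin-1 ratio holds up across these preparations, so still predict roughly 1.6-fold, but power the aim for a difference of 2.8 instead of 5.

Include a pilot to replace that multiplier with your own. For both constructs, count anti-GFP-stained spines in perfused sections, unpatched slice cells and neurobiotin-filled cells, matching age, layer and depth. Count the fill signal too, including some Lucifer Yellow fills, since that is your intended readout.

Make filled controls your starting comparison, with the same dye and similar brightness, time since cutting, loading time and fixation. In the figure, plot 5.0 and 7.8, label them as projected filled-cell densities, and print the ratio above them.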